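How can a silencing RNA with nothing to silence have an effect? I've been reading that RNA hairpins in fly neurons can activate the energy sensor AMPK even without a target, possibly by engaging the silencing machinery. Against hairpin-free flies, that looks gene-specific. So an empty control lets the side effects of introducing something masquerade as its intended action.

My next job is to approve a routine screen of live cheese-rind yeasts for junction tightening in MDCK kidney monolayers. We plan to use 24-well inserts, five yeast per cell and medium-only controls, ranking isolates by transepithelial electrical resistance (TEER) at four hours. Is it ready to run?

My control is empty too. Read yeast for hairpin and TEER for AMPK, and I could be ranking a response that any yeast provokes. On Caco-2, live yeast raise TEER for some six hours, possibly through surface accumulation, even over opening junctions. For MDCK I can only suspect this, but my winners might be leaky.

It isn't ready, since a rise wouldn't establish tight or intact junctions. Unlike a control hairpin, a reference yeast offers no established correction. I'll rank by flux instead, adding 1 mg/mL Lucifer Yellow apically and reading basal fluorescence from zero, hourly, for at least seven hours. A pilot with baker's yeast at 0.1 and 10 per cell should show whether TEER rises without reduced flux. Meanwhile, I'll trust TEER only without yeast cells.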